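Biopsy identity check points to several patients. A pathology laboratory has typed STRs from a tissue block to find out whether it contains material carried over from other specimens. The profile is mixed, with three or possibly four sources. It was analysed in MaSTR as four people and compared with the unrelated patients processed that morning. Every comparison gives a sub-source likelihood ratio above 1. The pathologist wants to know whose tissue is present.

The likely cause is reading the Simple likelihood ratio (LR) from a model with a surplus contributor. That figure ignores position between loci, so absent patients can score above 1.

Read the Overall LR instead, even if it is labelled "sub-sub-source". It multiplies locus LRs within each contributor position, then averages those products, which tests whether a patient is present at all. Absent patients should fall below or near 1. Rerun with three contributors and report any changed conclusion. Evidence for this effect is narrow, so confirm it by deliberately overcounting a known mixture.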